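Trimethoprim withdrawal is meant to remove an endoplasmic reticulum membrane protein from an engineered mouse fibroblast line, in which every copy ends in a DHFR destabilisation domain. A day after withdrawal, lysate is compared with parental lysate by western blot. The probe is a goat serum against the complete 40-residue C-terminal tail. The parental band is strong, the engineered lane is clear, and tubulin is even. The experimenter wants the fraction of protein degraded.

Let F₁ be the amount of fusion with trimethoprim and F₀ the amount after withdrawal. The desired fraction is D = 1 − F₀/F₁.

A blot reports bound antibody. After background subtraction and normalisation to tubulin, unsaturated signals are S₁ = bF₁ and S₀ = bF₀, where b describes recognition of the fusion. Hence

D = 1 − S₀/S₁, provided that b exceeds zero.

Everything rests on that condition. The parental band does not establish it, because native protein has a free tail end. A serum dominated by antibodies needing that end can have b = 0 for the fusion. Then S₀ vanishes whether degradation is complete or nonexistent. Too little is known to say how likely this is.

Thus S₁ must be measured. Run both cell lines with and without trimethoprim, probing replicates with the goat serum and an antibody recognising a remote region. Calculate D only with a reagent that shows a band about 18 kDa above native size in stabilised cells.

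Finally, dilute that stabilised lysate. If its faintest detectable fraction is f, an empty withdrawal lane supports D > 1 − f.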